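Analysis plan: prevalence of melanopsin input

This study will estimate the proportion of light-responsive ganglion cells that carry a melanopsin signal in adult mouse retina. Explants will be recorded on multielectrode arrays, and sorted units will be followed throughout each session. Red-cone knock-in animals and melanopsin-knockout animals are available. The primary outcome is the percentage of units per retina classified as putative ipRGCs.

**Decision rule.** A unit will qualify by passing either of two tests, and neither will be used to confirm the other. Blockade alone would miss about two thirds of candidates, probably because weak melanopsin currents only modulate synaptically driven firing. Spectral testing alone would miss most blockade-positive cells, which may fire persistently or enter depolarization block.

1. We will prepare melanopsin-high and melanopsin-low spectra matched for both cone opsins of each mouse line. Even the low spectrum must transiently saturate rods, or rod differences could mimic melanopsin.
2. Following 90 minutes of dark adaptation, drug-free retinas will receive ten interleaved 10 s steps per spectrum, separated by 80 s of darkness.
3. We will measure firing in the first 0.5 s, the last 5 s and the 10 s after offset. Passing requires greater late or post-stimulus firing for the high spectrum (t-test, p < 0.0025) with no equivalent onset increase. Widespread onset differences will prompt recalibration of matching and brightness.
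4. We will add 80 µM DNQX and 130 µM DL-AP4 and verify the loss of responses to 500 ms flashes.
5. Ten 10 s steps at 460 nm will follow, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. A 10 s window will slide from onset until 15 s after offset. Passing requires peak firing above the preceding 10 s baseline (p < 0.0025).
6. Blockade-positive units will be reported as probably M1-enriched, spectral-only units as putative non-M1, and others as having no detected melanopsin input.

**Validation.** Because evidence across laboratories is mixed, we will repeat everything in knockouts, anticipating that roughly a third of positives could be false. A yield near the anatomical 5% will not validate individual assignments. Spectral responses do not prove intrinsic photosensitivity, subtype labels lack anatomical confirmation, and M5 cells may go undetected.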